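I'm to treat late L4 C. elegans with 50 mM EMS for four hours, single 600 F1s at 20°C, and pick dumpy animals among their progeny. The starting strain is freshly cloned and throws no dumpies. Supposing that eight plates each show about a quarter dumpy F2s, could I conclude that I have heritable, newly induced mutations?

A background allele is the obvious worry, but a freshly cloned stock carrying one would already be throwing dumpies.

I'm also damaging DNA shortly before it passes to offspring. Such damage can probably wait several divisions to become a mutation, changing an embryo's body but missing its germline. That would explain why dominant F1 picks from older parents often fail to breed true, and why those screens call for young larvae.

To be misled that way, though, I'd have to choose F1s by their appearance. I'm choosing F2s, and a mutation shared by a quarter of a brood has already come through the F1 germline. So yes, these would be heritable and apparently recessive. I'll treat late L4s as written, single the dumpies, and keep one line per positive plate for outcrossing.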